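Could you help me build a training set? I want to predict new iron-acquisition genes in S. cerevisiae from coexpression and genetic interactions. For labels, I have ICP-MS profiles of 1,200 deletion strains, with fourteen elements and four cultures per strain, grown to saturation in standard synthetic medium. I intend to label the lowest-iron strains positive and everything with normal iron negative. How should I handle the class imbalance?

Labeling by iron content is the usual choice, but it could put FET3 and FTR1 among your negatives, and no class weighting would repair that. With ample nutrients, uptake mutants can hold Fe, Cu, Co, Mn and Zn steady while accumulating molybdenum.

1. Inspect fet3Δ, ftr1Δ and ctr1Δ, and add iron-limited wild type, to confirm that Mo rises under your conditions. Only one synthetic-medium screen supports the Mo-only profile, and elsewhere such mutants have lower Fe or Cu.
2. Correct for biomass and plate. Score each element as Z = (value − reference median) / robust SD.
3. Nominate strains with Mo above roughly 3.5, Fe below −3.5 or Cu below −3.5. Treat high Mo as possible iron deficiency, including that from poor copper delivery.
4. Set aside high-Mo strains with low K and Mn, which suggest mitochondrial dysfunction, your main confounder. Low Mg, P and Co suggest vacuolar ATPase defects.
5. Confirm positives by chelator sensitivity, iron-regulon induction and metal rescue, and check respiration on glycerol.
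6. Leave the remainder unlabeled, since many iron-related deletions leave Mo unchanged. Then use positive-unlabeled learning and address the imbalance.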